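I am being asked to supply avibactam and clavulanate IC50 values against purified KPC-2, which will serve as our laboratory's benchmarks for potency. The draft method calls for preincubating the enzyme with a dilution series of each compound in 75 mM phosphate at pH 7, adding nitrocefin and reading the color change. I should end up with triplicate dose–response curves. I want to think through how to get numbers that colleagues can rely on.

Each point on these curves is the activity left after enzyme, inhibitor, substrate and buffer have met in one well. The midpoint therefore belongs to that whole mixture. With KPC-2 at pH 7, phosphate is itself a competitive inhibitor, with an apparent Ki of about 7 mM. Avibactam and clavulanate both give IC50 values around five to seven times higher at 75 mM phosphate than at 10 mM. Normalizing to an inhibitor-free well won't remove that shift, so the draft method would make both compounds look weak.

My main change is to dilute the phosphate to 10 mM. The rest follows from that.

1. I will also prepare a series from 10 to 100 mM phosphate, including the draft's 75 mM. I will bring each to pH 7.0 and balance ionic strength with NaCl.
2. I will hold enzyme, nitrocefin, temperature and preincubation time constant throughout.
3. Each buffer will have its own enzyme-free blank and uninhibited control.
4. I will run both inhibitor titrations in triplicate in every buffer, extending them low enough to capture the smaller midpoints.
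5. I will fit fractional activity to 1/(1 + ([I]/IC50)^h), where h is the slope, and plot IC50 against phosphate concentration. A trend will show how much my benchmarks depend on the mixture.

Could I just divide the old-style values by a factor derived from the Ki? No, that estimate is too crude, and general buffer or salt effects may play a part. Could I use HEPES? Dilute HEPES with NaCl is the choice for substrate kinetics, but its benefit for IC50 hasn't been established.

Even 10 mM phosphate inhibits somewhat, so I won't call the results buffer-independent. I will issue the 10 mM values as apparent benchmarks, attach the series, and ask colleagues to use the same buffer, concentration and salt when comparing.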